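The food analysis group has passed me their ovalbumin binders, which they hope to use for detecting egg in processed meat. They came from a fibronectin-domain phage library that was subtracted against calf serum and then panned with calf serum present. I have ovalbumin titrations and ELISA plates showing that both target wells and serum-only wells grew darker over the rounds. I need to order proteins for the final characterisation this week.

Before ordering, I should ask whether anything in calf serum resembles ovalbumin. Ovalbumin has the serpin fold, and so do serum proteins such as alpha-1-antitrypsin and antithrombin. Their purified bovine forms go at the top of my order. Subtraction against serum does not establish that their binders were lost, and a surviving clone might bind one as well as it binds ovalbumin. The darkening serum wells fit that possibility without proving it.

I will titrate every clone against these serpins and ovalbumin with matching concentrations, orientation and fitting model. Selectivity is Kd(serum serpin)/Kd(ovalbumin), and a value around one means the clone cannot tell them apart. A Kd beyond my highest concentration is only an estimate.

I also want bovine albumin, tested at the top concentration for stickiness, though alone it could pass a cross-reactive clone. The unselected scaffold gets the full panel too. If the serpins bind while those controls stay blank, I will suspect a shared epitope and suggest a new blocker, counter-selection with the offending serpin, and another set of titrations.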